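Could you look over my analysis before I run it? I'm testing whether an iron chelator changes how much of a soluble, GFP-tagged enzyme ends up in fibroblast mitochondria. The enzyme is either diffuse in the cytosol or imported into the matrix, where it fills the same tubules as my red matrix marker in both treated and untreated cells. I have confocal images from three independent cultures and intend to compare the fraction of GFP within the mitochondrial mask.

Your plan is suitable. Masks miss recruitment when a protein, typically one traveling on vesicles, gathers next to mitochondria, and that arrangement calls for a proximity measurement. Your enzyme occupies the same compartment as the marker under both conditions, so the mask contains the pool you care about.

Subtract background measured in a cell-free area, segment the red channel consistently, and divide summed GFP inside the mask by summed GFP in the whole cell. Average those fractions within each culture, then compare the treated and untreated means.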